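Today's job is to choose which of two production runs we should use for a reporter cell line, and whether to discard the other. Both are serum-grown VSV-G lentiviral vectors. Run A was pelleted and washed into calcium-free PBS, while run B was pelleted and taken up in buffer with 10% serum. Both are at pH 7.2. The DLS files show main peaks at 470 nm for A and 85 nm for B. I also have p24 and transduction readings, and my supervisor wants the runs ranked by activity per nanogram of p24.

I cannot rank these yet, because the buffers alone could explain the sizes. With little serum per virion, VSV-G vector can cluster near 400-500 nm. Both p24 readings and transduction vary with that state, so dividing one by the other would mix production quality with formulation.

I will titrate serum up to 10% into several dilutions of each run, counting the serum already in B and keeping pH below 7.4. With fixed optics and matched diluent and mock controls, I will follow R, the large peak's intensity divided by the free-virus peak's intensity.

Serum scattering lowers R by itself, so I also need signal and p24 to survive a 0.2 µm test filtration. Removal of A's large peak by anti-VSV-G antibody and magnetic beads would support its being vector.

Once both are dispersed, I will repeat p24 and transduction on unfiltered aliquots matched for serum, vector concentration, pH, calcium and standing time. Those numbers will decide the ranking. Meanwhile A stays in the freezer, since aggregated vector may still work.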